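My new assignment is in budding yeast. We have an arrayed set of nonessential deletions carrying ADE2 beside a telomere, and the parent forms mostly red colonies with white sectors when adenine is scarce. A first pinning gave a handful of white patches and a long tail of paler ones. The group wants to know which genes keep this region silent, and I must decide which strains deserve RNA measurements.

I am tempted to work down from the palest patch. However, with the comparable centromeric ade6+ reporter in fission yeast, colour matches growth only for strong defects. Intermediate growth without adenine is around four times richer in known silencing genes than intermediate colour, possibly because many deletions alter pigment for other reasons. That evidence is limited and may not carry over to my organism, so I will start from growth and check the choice.

1. I will write down the known telomeric silencing genes in the array and choose a strong and a mild control. Here sir2Δ is a strong mutant, so I need a different partial one.
2. I will pin everything, including the parent, in quadruplicate on minimal agar with all required supplements except adenine. A fully supplemented copy will flag sick strains, and a low-adenine copy will record colour.
3. I will incubate at 30°C until the mild control pulls away from the parent.
4. I will grade growth as strong, intermediate, slightly above the parent or parental. All strains in the first two grades make my provisional list, with no colour requirement and no slots saved for pink patches.
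5. For each grade of each readout, I will divide known genes by total strains. The intermediate grades will tell me whether growth has the advantage here too. I will extend the list until known genes stop appearing and make sure it contains mild ones.
6. I will confirm deletions by PCR in both the hits and any known genes I missed.
7. I will measure native subtelomeric transcripts by RT-qPCR, taking a twofold rise as a starting threshold. Negatives get a different reporter at the same position to reveal adenine-specific artefacts.

My report should say that weak effects may be missed, and that essential genes and enhanced silencing were not examined.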